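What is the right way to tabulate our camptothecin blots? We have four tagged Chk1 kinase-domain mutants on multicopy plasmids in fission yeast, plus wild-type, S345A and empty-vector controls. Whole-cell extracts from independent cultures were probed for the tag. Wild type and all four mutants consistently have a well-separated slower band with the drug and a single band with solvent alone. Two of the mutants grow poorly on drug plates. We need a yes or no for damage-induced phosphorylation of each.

You can score these directly from the blots you have.

Extra work is needed when a mutant shows no shift. Multicopy expression leaves a smaller proportion of Chk1 in the slower form, and a mutation can take it below the detection limit while wild type remains visible. An apparent negative must then be immunoprecipitated from about 10 mg of protein and probed for phospho-S345 and the tag. All four of your mutants have a clear drug-induced band, so you have no apparent negatives to resolve. Proceed in the ordinary way.

1. Check that the empty-vector lanes lack both bands, which confirms that you are looking at tagged Chk1.
2. Confirm that the slower band induced in wild type is missing from S345A. This ties the shift to the known damage response.
3. Compare each mutant's drug lane with its solvent lane on the same membrane and exposure. Make sure they contain similar amounts of Chk1, so that loading cannot explain the extra band.
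4. Verify that the pattern holds in each independent culture, and record the number of repeats.
5. Enter "yes" for each clear induced shift. From your description, that means all four mutants. Their upper bands need not be as strong as the wild-type band.
6. State in the legend that phosphorylation was scored by mobility shift under multicopy expression, and give the drug concentration and treatment time.
7. Put growth on drug plates in a separate column.

The poor growth of two mutants does not alter their scores. Chk1 is phosphorylated by an upstream kinase, so a mutant can receive the phosphate and still be unable to do its own job. Limit your conclusion to these plasmid-bearing strains, because the alleles may behave differently when integrated, and avoid assigning particular phosphorylation sites from the shift alone.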